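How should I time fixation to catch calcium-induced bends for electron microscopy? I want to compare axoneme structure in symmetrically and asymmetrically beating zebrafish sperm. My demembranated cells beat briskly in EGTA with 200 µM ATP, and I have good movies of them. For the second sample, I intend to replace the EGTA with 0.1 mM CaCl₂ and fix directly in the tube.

Before choosing a time, establish that the calcium sample beats at all. At 200 µM ATP it may be entirely still, and your micrographs would then compare active axonemes with inactive ones. Higher ATP makes zebrafish flagella faster but reactivates fewer of them, particularly in calcium, so your EGTA movies cannot vouch for the second tube.

Set up 50, 100, 150 and 200 µM ATP, each with 0.1 mM EGTA and separately with 0.1 mM CaCl₂. Include 50 µM ADP everywhere to make frequencies more uniform. Use sperm kept on ice for less than an hour after demembranation, and count the proportion moving independently of their speed. Prepare both microscopy samples at the concentration that keeps the most cells beating steadily in calcium. Expect something near 50 µM, although evidence for the exact limit is sparse.

Before fixing, film an aliquot of each and confirm the asymmetry. Pool tangent angles from five or more frames covering a cycle and fit them against arc length. The slope's magnitude should be larger in calcium.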